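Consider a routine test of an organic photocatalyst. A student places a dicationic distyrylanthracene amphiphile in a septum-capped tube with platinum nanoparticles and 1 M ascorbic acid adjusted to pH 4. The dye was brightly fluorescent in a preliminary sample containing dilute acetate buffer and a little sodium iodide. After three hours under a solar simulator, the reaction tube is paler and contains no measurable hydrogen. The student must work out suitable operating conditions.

Conditions for assembly must be established in the reaction medium itself. Flexible dyes of this type become emissive and reactive when aggregated, and aggregation depends strongly on the counterion. Submillimolar iodide may suffice in dilute acetate, whereas molar ascorbate favours dissolution and can raise the requirement to tens of millimolar.

Begin by titrating iodide into the dye and donor until the fluorescence quantum yield levels off. Verify particles by microscopy. For an initial reaction, combine 0.1 mM dye with 3 nm platinum nanoparticles at about 8 µM platinum in the donor. Add 25 µL of 1 M sodium iodide per millilitre of final mixture, purge with nitrogen and stir under 100 mW/cm² white light. This iodide level permits platinum catalysis.

Use rapidly formed aggregates with a consistent thermal history, because annealed crystals may yield only about a tenth as much hydrogen. Substitute water for salt in a control, and test both fractions of a filtered reaction.

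These amounts rest on limited work with one dye family and need checking for others. Dyes bearing carboxylic acids may instead assemble in acid, while rigid, planar dyes may benefit from crystallinity.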